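One measurement cannot separate things that happen to agree in it, so their combined signal goes to the likeliest candidate. Biochemists encounter this when following a copying enzyme as it hops between templates. Hops to the intended partner and hops to a spare starting template can yield equally long products, exaggerating the intended reaction unless the bands are sequenced.

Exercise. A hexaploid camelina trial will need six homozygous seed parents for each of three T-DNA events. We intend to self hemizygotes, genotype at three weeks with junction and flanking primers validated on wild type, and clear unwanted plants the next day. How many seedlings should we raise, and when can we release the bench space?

Solution. Forty per event should give about ten homozygotes, and usually at least six. Recognising them, though, depends on a band identified only by length. The intact site is our intended partner, and its homeologs in the other subgenomes are the spare templates. Their products could make homozygotes appear hemizygous, so that we throw away our seed parents however many we sow.

Wild-type validation misses this, since the homeolog may take over only after both matched alleles are interrupted. Raise the forty, but allow time before clearing to sequence flanking products from the two-band plants of any event whose assay hasn't identified homozygotes. Keep plants with consistent homeolog bases as probable homozygotes, and confirm them with more selective primers. Where the reads are on target and homozygotes are still missing, suspect an abnormal insertion and give that space to another event.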